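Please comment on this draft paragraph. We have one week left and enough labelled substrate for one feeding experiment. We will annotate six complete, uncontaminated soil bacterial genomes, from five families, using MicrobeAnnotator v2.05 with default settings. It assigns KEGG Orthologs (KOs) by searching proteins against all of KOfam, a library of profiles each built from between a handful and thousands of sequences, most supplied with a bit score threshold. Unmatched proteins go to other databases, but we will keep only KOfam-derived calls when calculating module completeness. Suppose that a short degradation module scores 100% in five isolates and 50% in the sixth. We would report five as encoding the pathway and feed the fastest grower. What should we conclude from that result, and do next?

Five complete scores could reflect a widely shared pathway, or an annotation step that says yes too easily. With only one feeding possible, the difference matters.

Contamination and missing sequence are excluded by the quality of the genomes. Loose matches from secondary databases are excluded by keeping only KOfam calls. That restriction appears to guarantee that every call passed a profile-specific cutoff, but only most profiles have a threshold, and the search uses all of them.

The remainder, typically built from very few sequences, must be handled somehow. If the program discards them, the resulting errors are false absences, and the five positives stand. If it treats a missing threshold as zero or simply accepts the best hit, a distant relative from a common enzyme family could receive a specialized degradation KO. How this version behaves cannot be established from the draft, so permissive assignment is a risk, not a known fault.

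Its effect could nevertheless be decisive. A short module scoring 50% may have just two steps, so one spurious call could complete it. Near-universal presence across five families fits generic homologues at least as well as it fits a specialized pathway. The sixth isolate is no negative control, since it may merely lack that homologue. Choosing the fastest grower adds no evidence about function, and a failed feeding would not distinguish missing genes from genes left uninduced.

The scores therefore identify five candidates, and do not yet justify reporting five pathway carriers. Before any substrate is used, the module's few KOs should be looked up in the KOfam threshold list and compared with each isolate's raw scores, which should take about an hour. If every required call clears a real threshold, the draft can stand with reasonable confidence. Any call lacking one should count only if the protein aligns along its length to a characterized enzyme and resembles it more than relatives with other functions.

The label should go to the fastest grower whose every step survives that inspection, and stay in the freezer if none does.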